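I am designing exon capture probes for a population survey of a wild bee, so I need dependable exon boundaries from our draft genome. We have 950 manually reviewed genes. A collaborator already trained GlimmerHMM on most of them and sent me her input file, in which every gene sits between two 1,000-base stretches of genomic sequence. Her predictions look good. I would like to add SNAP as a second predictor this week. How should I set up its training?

Re-export her training genes with flanks of 250, 500 and 1,000 bases, and let each program have whichever length serves it best. Her success says little about SNAP. GlimmerHMM tolerates long flanks, whereas SNAP can give up something like ten points of exon accuracy, comparable to throwing away most of your reviewed genes.

Begin by removing one chromosome's genes for a last check and another batch for tuning. Keep the remaining gene list identical across exports, and move the exon positions to match each new offset. Train both tools three times and predict over the chromosomes where the tuning batch lies.

Because probes depend on exons, choose by exon scores. Looking only from start codon to stop codon in reviewed genes, ask what fraction of true exons were found with both edges exact, and what fraction of predicted exons were exact. Repeat with resampled training genes before making your single final check.

These tendencies are not well established across species, and a bee may differ. If you two must maintain just one file, use the length preferred by the program whose scores move most.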